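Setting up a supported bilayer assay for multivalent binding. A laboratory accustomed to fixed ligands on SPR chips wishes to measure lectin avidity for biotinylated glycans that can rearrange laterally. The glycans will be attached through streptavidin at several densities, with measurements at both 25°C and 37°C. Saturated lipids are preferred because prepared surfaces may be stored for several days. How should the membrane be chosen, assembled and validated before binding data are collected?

Use DLPC, which is saturated but melts near minus 2°C. DMPC is borderline at 25°C, and DPPC is gel at both temperatures.

1. Extrude 50 nm vesicles containing 0.01 to 1 mol% biotin-cap-PE and trace dye.
2. Fuse at 0.5 mg/mL on freshly cleaned glass or silica-coated sensors for 30 minutes, then rinse without admitting air.
3. Add 10 µg/mL streptavidin, rinse, saturate with glycan, and rinse again. Avoid avidin, whose glycans bind lectins.
4. Confirm at least 90% FRAP recovery of lipid and labelled streptavidin at each density and temperature.
5. Check specificity with glycan-free surfaces and competing sugar, which also provides detergent-free regeneration.

Store bilayers submerged at 4°C, adding protein and repeating FRAP on the day. If DLPC develops defects, use POPC under argon, which resists oxidation for days.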